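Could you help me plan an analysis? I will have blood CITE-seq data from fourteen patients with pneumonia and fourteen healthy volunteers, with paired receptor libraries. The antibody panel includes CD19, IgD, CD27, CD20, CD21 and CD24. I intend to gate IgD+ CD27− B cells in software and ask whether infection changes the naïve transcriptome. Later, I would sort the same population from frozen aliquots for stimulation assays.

Establish what the gate contains before testing expression. In blood CITE-seq, around 30% of it can be cells classified as memory. That proportion can shift with disease and imitate a change within naïve cells. Labs get different results, so your own receptor data should decide what follows.

1. Draw your usual gates and look for a distinct IgD+ CD27+ population. For the sort, confirm that population against a fluorescence-minus-one control.

2. Examine heavy chains from the naïve gate in at least a few donors per group, using their memory cells as positive controls. This step matters most, because replotting IgD and CD27 cannot verify identity. Record both isotype and mutations relative to germline for each sequence. Isotype alone misses unswitched memory, while a few mutations alone do not prove contamination.

3. If both groups are unswitched and nearly unmutated, keep your gates and proceed.

4. If memory-like sequences are common, review the staining. Weak CD27 detection is one possibility, and memory cells that conventional markers miss are another, but the cause is unsettled. Then pilot non-linear gates within the naïve gate, keeping CD20-low/mid, CD24-low/mid, CD21-mid events.

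5. Measure purity and yield again. Applied computationally, those gates can remove about a third of the contaminants while leaving the association with disease intact. They also discard cells, possibly including populations you care about.

6. Sequence receptors from your sorted fractions separately. On limited evidence, fluorescence-sorted naïve cells from healthy adults are much cleaner, and the extra gates have no established benefit on a sorter. Use post-sort reanalysis only to confirm that the instrument collected the gated events.

7. If contamination differs between patients and volunteers, measure it in every donor. Rerun the comparison with that fraction as a covariate, or restrict it to cells classified as naïve by RNA, protein and receptor together. Claim an intrinsic effect only for differences that survive.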